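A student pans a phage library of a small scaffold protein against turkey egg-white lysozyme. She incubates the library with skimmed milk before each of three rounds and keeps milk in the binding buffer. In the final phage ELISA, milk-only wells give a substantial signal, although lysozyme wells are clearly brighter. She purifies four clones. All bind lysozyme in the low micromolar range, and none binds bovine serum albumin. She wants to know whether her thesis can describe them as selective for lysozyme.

**Question 1. Do her controls establish selectivity?**

They do not. Milk contains α-lactalbumin, which shares lysozyme's fold despite modest sequence identity and opposite net charge. Clones that recognise it can survive both depletion on milk and panning in milk, and may bind it as tightly as lysozyme. Such clones can still pass a serum albumin test, because albumin is unrelated. Her milk-only signal makes α-lactalbumin an especially urgent control.

**Question 2. What should she do?**

She should list the proteins in every blocker used and look for relatives of lysozyme by fold as well as sequence. She should also compare target-coated and milk-only wells for the phage from each round.

Her first control should be purified bovine α-lactalbumin, with a record of whether it is calcium-depleted. She should titrate it exactly like lysozyme, in twofold steps from about 0.08 to 10 µM, going lower if responses saturate. Serum albumin stays as the unrelated control, and a spare slot can go to cytochrome c, which is positively charged like lysozyme. These two need only the top concentration. Running the unselected parent scaffold against the whole panel will show whether binding was acquired.

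**Question 3. How should she interpret the measurements?**

For each clone, she should report Kd(α-lactalbumin)/Kd(lysozyme), using the same assay orientation and fitting model. A ratio near one means no discrimination, while a large ratio means a preference for lysozyme. Any Kd above the highest tested concentration is approximate, and oligomeric binders on densely coated surfaces give only apparent affinities.

Binding to α-lactalbumin, with unrelated proteins and the parent negative, suggests a shared epitope. Binding to unrelated proteins suggests stickiness. If selectivity is inadequate, she can change blocker, counter-select with purified α-lactalbumin and measure again. Evidence is too thin to say how often depletion fails or why, so each clone needs its own test.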